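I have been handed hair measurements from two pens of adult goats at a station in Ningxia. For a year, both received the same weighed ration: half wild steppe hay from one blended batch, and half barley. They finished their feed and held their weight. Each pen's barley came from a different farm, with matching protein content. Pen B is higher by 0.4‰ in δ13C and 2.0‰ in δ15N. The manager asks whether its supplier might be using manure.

My first thought is whether the steppe hay could be responsible. Wild C4 herbs can have higher δ15N than the C3 herbs beside them, by around 2.3‰ in this part of China and something like 1–5‰ for individual species. If one group had eaten more of them, both its isotope values could rise with no manure involved. I would then multiply the offset by the difference in C4 share and take that off the nitrogen gap. Reports on the offset disagree, so I would also need to check it on plants from unmanured ground nearby.

However, both pens ate equal amounts of one batch of hay. Whatever saltwort or amaranth it contained, it supplied the same share of nitrogen to each. Barley is C3, so the difference in C4 intake is zero and I have nothing to subtract.

I will compare the pen means as usual and report that the 2.0‰ points to the barley, consistent with manuring at the second farm. Soil or dryness could also separate two farms, so I will ask for grain samples and field records.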